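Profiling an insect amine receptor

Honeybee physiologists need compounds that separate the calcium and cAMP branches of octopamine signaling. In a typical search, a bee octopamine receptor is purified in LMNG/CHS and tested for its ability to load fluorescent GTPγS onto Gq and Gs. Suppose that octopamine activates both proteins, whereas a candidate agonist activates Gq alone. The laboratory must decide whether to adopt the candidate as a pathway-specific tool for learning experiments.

The candidate should first show the same preference in a bilayer. A receptor in micelles may fail to activate one G protein with a particular ligand even though it would do so in lipid. This can happen despite CHS and despite normal responses in every other well. Such a compound could still raise cAMP in the bee.

Divide the purified material, keeping half in detergent and transferring half to bicelles. A reasonable starting mixture is 12% DMPC:CHAPSO at 2.8:1. At a temperature where the receptor is stable, assay Gq and Gs with buffer, saturating octopamine, saturating candidate, and both. Apply Dunnett's test against the buffer control within each environment. Then measure IP1 and cAMP in cells expressing the full-length receptor.

If Gs activation appears in bicelles, its absence was environment-dependent, and the compound should not be labeled Gq-specific. If it is absent in both bicelles and cells, the label has support, although coupling in bee neurons remains untested. Evidence for the detergent effect is limited, so neither outcome should be assumed.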